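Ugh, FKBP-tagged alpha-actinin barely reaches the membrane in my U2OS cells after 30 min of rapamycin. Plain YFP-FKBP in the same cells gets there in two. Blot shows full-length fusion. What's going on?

Most likely your alpha-actinin is tied up in stress fibres and adhesions and needs releasing first. The fast control and intact fusion largely clear the drug, anchor and degradation.

Try 500 nM latrunculin A with 1 µM rapamycin for 15 to 20 minutes, then wash into rapamycin-containing medium and image immediately as actin regrows. Alpha-actinin may need different doses or timing. Include a washout control without rapamycin.

Alternatively, recruit in freshly spreading cells, or after 30 minutes of 10 µM Y-27632, treating controls alike. If contractility must stay intact, delete the actin-binding domain, provided you don't need crosslinking.

To check, photobleach a fibre and watch the cytoplasm after rapamycin alone. Slow recovery, with the diffuse pool clearing while fibres stay bright, points to sequestration, though good recovery doesn't exclude it.

If the diffuse pool stays put even in latrunculin, FKBP is probably obstructed, so move it to the other end with a flexible linker of about 15 residues. Either way, choose dim cells with plenty of anchor, and try TIRF between fibres to catch modest recruitment.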